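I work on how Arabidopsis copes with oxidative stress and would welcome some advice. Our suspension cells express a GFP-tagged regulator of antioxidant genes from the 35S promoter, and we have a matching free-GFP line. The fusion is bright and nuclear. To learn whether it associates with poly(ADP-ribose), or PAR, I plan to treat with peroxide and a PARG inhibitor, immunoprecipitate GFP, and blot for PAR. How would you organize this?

Start by finding out whether your line still makes PAR. An abundant stress regulator can suppress the ligand you want to recover, giving a false negative that PARG inhibition cannot prevent. Human CHD6 does this, but whether your protein does is unknown.

Blot total PAR from both lines after one hour with 5 µM PARG inhibitor, with and without 1 mM peroxide. These conditions come from human cells, so verify induction and inhibitor activity in your free-GFP line. If the fusion leaves induction intact, use your immunoprecipitation. If induction collapses, provide the polymer yourself:

1. Grow separate cultures expressing the fusion, free GFP and a GFP-tagged known PAR binder. Leave out peroxide.
2. Disrupt the cells in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT, with protease, PARP and PARG inhibitors. Sonicate briefly and spin out debris.
3. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR in PBS for 30 minutes at 4°C. Prepare matching beads with free biotin and, if one is available, another biotinylated ligand of your regulator.
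4. Block with 80 µM free biotin for 15 minutes, then wash twice.
5. Rotate 2 mg of each extract with 5 µL of packed beads for two hours at 4°C.
6. Wash up to five times in lysis buffer, elute in hot SDS sample buffer, and blot every input and eluate for GFP.

An associating regulator will appear on PAR beads but not biotin-only beads, while free GFP stays off both. If the known binder fails, a blank for your protein tells you nothing.

To establish relevance in cells, use laser micro-irradiation. PARP inhibition should abolish PAR-dependent recruitment, and PARG inhibition should prolong it. Claiming direct binding requires purified protein, because something in the extract could bridge the interaction.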